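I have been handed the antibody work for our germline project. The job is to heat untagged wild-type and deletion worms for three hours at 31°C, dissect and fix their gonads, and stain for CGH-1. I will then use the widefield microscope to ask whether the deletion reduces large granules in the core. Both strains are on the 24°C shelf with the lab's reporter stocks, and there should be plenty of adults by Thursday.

I should start fresh cultures and keep them at 20°C from hatching onward. Thursday's adults are tempting, but development at 24°C suppresses large core granules even without a fluorescent tag. Both genotypes could look blank, while granules in their oocytes would persuade me that everything had worked.

I will log the incubator temperature, dissect straight after heating, and look for roughly nine in ten wild-type cores responding before judging the deletion. Support for this precaution is limited, so I will also stain some wild types from the warm shelf to check it myself.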